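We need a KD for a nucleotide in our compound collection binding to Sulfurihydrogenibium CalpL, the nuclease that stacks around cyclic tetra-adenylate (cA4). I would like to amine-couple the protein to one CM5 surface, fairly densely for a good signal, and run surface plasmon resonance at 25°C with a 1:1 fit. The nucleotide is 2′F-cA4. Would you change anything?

Go ahead with your single surface. Dense coupling is a problem when CalpL is given natural cA4, because neighbouring proteins assemble and cleave it, and product release makes binding seem about 50-fold weaker. Your compound has fluorine in place of the 2′-hydroxyl that this reaction needs. It stays intact, and its KD with CalpL does not depend on surface density.

Couple the protein as planned, run your concentration series and double-reference as usual. Report the result of the 1:1 fit as the KD for 2′F-cA4.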